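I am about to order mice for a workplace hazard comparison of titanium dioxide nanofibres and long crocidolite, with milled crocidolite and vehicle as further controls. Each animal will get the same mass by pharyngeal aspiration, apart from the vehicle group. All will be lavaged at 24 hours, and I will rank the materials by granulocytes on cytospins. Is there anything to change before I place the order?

Every lung in your long crocidolite group is going to be lavaged, leaving none intact for inspection. Long asbestos can produce severe lesions with only a moderate granulocyte yield, perhaps because affected areas wash out poorly. It could wrongly finish below your nanofibres.

Order additional mice for all four groups and take their lungs unlavaged at 24 hours. Fix by instilling 10% formalin, lay every lobe flat for embedding, and stain 4 μm sections with haematoxylin and eosin. A blinded reader should rate infiltrates, early granulomas and interstitial thickening against a written scale.

For the rest, use three cold saline washes of 0.8 mL, record recovery and calculate absolute granulocytes. State how many fibres each dose contains.

Then set the two results side by side. Matching orders can be reported directly. If crocidolite looks worse in tissue but better in lavage, present both findings and leave the pair unresolved, treating the lavage order as suspect. There is too little evidence to say how common this is, so your own sections are the check.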